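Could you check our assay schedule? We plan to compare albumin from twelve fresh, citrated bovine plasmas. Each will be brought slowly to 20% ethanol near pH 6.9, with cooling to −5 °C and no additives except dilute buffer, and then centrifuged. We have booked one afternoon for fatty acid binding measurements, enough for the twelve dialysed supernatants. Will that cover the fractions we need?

Clotting during handling is the obvious worry, but the citrate prevents it.

You are using a known solubility to decide where a protein will end up, which is safe only while it stays in the state to which that knowledge applies. In SP3 cleanup, albumin in pH 6.0 MES with SDS and Triton X-100 is over 90% captured on carboxylate beads at about 63% ethanol, probably because the unfolded chains aggregate. Anyone keeping that supernatant would lose most of it.

Your albumin, by contrast, stays folded. Modest ethanol, added slowly in the cold near neutral pH, is the classical way to fractionate plasma without denaturing it. Under those conditions, fibrinogen and much of the immunoglobulin precipitate, while most albumin remains dissolved. Native solubility is exactly the right guide, so keep your booking, dialyse the twelve supernatants and measure those.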